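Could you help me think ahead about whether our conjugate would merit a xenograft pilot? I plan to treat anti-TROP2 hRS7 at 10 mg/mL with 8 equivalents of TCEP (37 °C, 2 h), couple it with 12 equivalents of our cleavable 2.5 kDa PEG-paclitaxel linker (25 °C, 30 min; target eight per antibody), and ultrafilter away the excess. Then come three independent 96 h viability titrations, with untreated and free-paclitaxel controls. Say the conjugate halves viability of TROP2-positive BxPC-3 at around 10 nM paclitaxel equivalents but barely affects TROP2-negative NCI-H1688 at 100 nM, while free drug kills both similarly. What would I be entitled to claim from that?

Let's start with what else could kill BxPC-3. We add at least four spare linkers per antibody, and PEG-paclitaxel may clear poorly by ultrafiltration or release drug over 96 hours. But free payload should hit both lines. They are similarly sensitive to paclitaxel, yet NCI-H1688 tolerates ten times the conjugate dose that halves BxPC-3 viability, so carryover or cleavage in the medium can explain little of the killing.

Next, we're comparing unrelated lines, which could differ in nonspecific uptake or linker processing. That difference would have to produce a window of more than tenfold by itself. It's possible, but much less likely than delivery by an internalising antibody whose antigen is on the sensitive cells. Competition with excess unconjugated hRS7, or a matched nonbinding conjugate, would confirm the route.

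So we could claim that the conjugate is active at about 10 nM paclitaxel equivalents (roughly 1.25 nM antibody if loading reaches eight), with more than tenfold selectivity between these lines, consistent with TROP2-directed delivery. That merits a BxPC-3 xenograft pilot once we've measured loading and monomer content. Efficacy and tolerability in animals are what the pilot would then test.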